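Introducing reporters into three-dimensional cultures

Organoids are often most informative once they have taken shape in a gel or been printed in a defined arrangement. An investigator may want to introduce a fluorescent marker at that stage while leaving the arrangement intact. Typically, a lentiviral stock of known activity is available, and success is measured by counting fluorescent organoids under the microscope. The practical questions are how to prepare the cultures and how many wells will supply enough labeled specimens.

Most people would first grow the organoids in Matrigel and pipette vector over the set gel. This labels almost none, because the vector has poor access to the cells. The remedy is to change the matrix at seeding. When Matrigel is mixed equally with dilute alginate microgels, the barrier largely disappears and nearly 90% of organoids can become positive. One would not guess this from the Matrigel that remains between the particles or from tabulated pore sizes for bulk alginate, and the mechanism is still unproven.

Begin with a preparation of 0.5 wt% alginate and 0.1 wt% calcium carbonate. Introduce acetic acid drop by drop at 1:500 and leave it stirring overnight at 1,000 rpm. Give it one minute in a blender, filter through 100 µm mesh, and collect the particles at 20,000g for 20 minutes. Neutralize and equilibrate them with two overnight exchanges of medium, then collect them again.

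Working at 4 °C, mix this slurry 1:1 with Matrigel. Seed or print at a consistent depth near the surface, since buried organoids grow poorly, and warm to 37 °C for 5–10 minutes. Keep to these proportions. Using 1 wt% microgels stiffens the matrix, using 2:1 slurry slows its stress relaxation, and either can change organoid shape.

Deliver the vector in the overlying medium. The evidence comes from breast cancer organoids and a single reporter, so establish dose and exposure in a small trial with pure Matrigel, suspension-transduced and vector-free controls. Several days later, score positive organoids and the labeled cells within them across depths. If suspension works but the composite does not, examine dose, depth and microgel preparation.

Finally, divide the organoids required by the expected positives per well, using 0.8–0.9 until you have your own fraction. Obtaining 150 at 50 per well takes about four wells. When labeling must be uniform, or pure Matrigel is obligatory, transduce in suspension and select before embedding.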